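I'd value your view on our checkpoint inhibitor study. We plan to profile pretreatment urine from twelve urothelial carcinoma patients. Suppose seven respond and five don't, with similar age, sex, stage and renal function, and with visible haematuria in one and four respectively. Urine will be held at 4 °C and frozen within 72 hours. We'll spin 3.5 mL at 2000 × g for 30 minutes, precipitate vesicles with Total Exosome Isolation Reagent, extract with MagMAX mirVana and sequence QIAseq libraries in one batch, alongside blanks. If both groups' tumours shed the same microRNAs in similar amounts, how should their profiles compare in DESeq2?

Identical tumour shedding would give similar profiles only if the other sources of urinary RNA also matched. Here I have visible blood in four of five non-responders but only one of seven responders. During up to 72 hours at 4 °C, red cells in urine can lyse and release vesicles. The spin removes intact cells, but not what has already escaped, and polymer precipitation collects those vesicles along with protein-bound microRNA, including some from plasma.

Would that be enough to matter? Urine is poor in microRNA, and visible haematuria means millions of red cells per millilitre, so I expect a substantial contribution. Blanks won't reveal it, and DESeq2 normalisation cannot remove a selective addition. Heavy contamination could also push other microRNAs towards dropout.

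I would therefore expect the profiles to differ, with miR-451a, miR-486-5p, miR-16-5p and miR-144 higher in non-responders, although significance with twelve patients isn't assured. That would reflect bleeding while looking like a resistance signature. I would spin fresh urine promptly before storage, measure haemoglobin, and check whether candidates track blood content. Adjusting for haematuria is worthwhile but weak with only one blood-free non-responder, so any candidate needs confirmation in haematuria-matched patients.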